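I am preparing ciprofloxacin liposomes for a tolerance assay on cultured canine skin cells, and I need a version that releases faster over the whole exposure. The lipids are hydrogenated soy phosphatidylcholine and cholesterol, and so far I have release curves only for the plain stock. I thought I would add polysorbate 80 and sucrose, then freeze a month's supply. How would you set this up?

Most people would trust the sucrose, but polysorbate 80 agglomerates these liposomes on freezing anyway. Polysorbate 20 and Brij 30 survive freezing, yet mainly give an initial burst. The drug still inside crystallizes and escapes at about half the unfrozen rate, which defeats your purpose.

Instead, add 0.2–0.4% polysorbate 20 under hypotonic conditions on each assay day, and never freeze it. Evidence is limited, so verify the acceleration against plain stock in your medium. Compare 100 × (R30 − R0)/(100 − R0), using percent free drug at zero and thirty minutes.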